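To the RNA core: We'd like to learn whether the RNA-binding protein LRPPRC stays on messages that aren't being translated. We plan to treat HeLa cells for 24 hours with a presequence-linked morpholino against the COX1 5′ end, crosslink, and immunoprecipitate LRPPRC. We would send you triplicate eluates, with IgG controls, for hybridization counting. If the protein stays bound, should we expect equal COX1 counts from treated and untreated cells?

Reply: A pull-down count reflects both how well something is bound and how much was available to bind. Your treatment could affect either, since taking a transcript out of service may also change its abundance. If the cells contain less COX1 mRNA, the eluate will too, even with LRPPRC on every remaining copy. You would then infer a release that never occurred.

So the counts could well be lower with binding intact. In cultured human cells, morpholino blockade of COX1 translation can produce a swift, pronounced loss of its mRNA. Impaired translation is the proposed explanation, but labs obtain mixed results with ribosome-inhibiting drugs, and nobody knows why. Please establish the response in your line.

Send an input aliquot with every eluate, and add a harvest at a few hours. We'll count COX1, several untargeted mitochondrial transcripts and a nuclear reference. At your end, confirm silencing by labeling new mitochondrial proteins under emetine, and include a morpholino about 200 nucleotides in, checking that it spares synthesis. We'll divide the eluate's COX1 fold change by the input's. If LRPPRC stays bound, it is that ratio which should be near one.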